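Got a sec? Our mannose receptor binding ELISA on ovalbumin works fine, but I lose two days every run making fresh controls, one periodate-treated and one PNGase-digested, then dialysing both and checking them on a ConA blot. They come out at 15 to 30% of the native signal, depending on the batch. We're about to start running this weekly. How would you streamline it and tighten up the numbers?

Stop making the controls fresh. Prepare one large batch of each, validate it once and freeze single-use aliquots at −80 °C, alongside native and mock-treated ovalbumin from the same lot. At 1 µg per well in triplicate, a milligram of each easily covers a year of weekly runs.

For the periodate batch, use fresh 10 to 20 mM periodate in acetate, pH 5.5, for an hour at room temperature in the dark. Quench with ethylene glycol, exchange into PBS and reduce with fresh 50 mM borohydride for 30 minutes, so aldehydes can't crosslink the protein during storage. Spin desalting columns replace dialysis and take minutes.

Incomplete digestion is a likely source of your variation, because folded ovalbumin is a poor PNGase F substrate. Heat it with SDS and DTT, add excess NP-40 and digest overnight. Remove the detergents with a suitable resin, since they interfere with coating, and compare against an identically treated sample without enzyme. Check for a small, complete gel shift and loss of ConA staining, then confirm comparable coating with a polyclonal anti-ovalbumin antibody.

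For weekly specificity controls, add native ovalbumin wells with receptor preincubated in 1 mg/mL mannan, and others in calcium-free buffer with 10 mM EDTA. Try both on your treated proteins once as well. If the remaining 15 to 30% disappears, some glycan ligand has survived and the treatment needs extending. If it stays, it's background, so work on blocking or lower the receptor concentration. A small, steady residual is perfectly usable, and if the frozen controls store poorly, mannan and EDTA can carry the routine runs.

To tighten the numbers, aliquot the receptor too, use it near half-maximal binding, and fix the coating and development times. Put a native reference curve on every plate and report each blank-subtracted control as a percentage of its own mock. Set provisional acceptance limits from the first five or six runs, and overlap old and new batches before switching.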